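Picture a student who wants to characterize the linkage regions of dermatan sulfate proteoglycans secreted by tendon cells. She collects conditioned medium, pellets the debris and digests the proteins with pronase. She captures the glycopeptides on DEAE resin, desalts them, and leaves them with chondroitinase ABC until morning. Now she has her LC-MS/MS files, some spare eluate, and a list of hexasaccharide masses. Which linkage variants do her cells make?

Notice that nothing between the DEAE column and the lyase removes nucleic acids. Dying cells shed them, the resin concentrates them, and they inhibit chondroitinase. Even by morning, her main product may be an octasaccharide, about 379 daltons heavier than she expects. Her list cannot find it.

What should she do? Take that spare eluate, desalted, and give it benzonase for two hours at 37 °C. The buffer is 50 mM Tris-HCl, pH 8.0, with 2 mM magnesium chloride and 1 mM calcium chloride. Heat-inactivate, ultrafilter away the pieces, and then add the lyase.

Meanwhile, she can reopen her files. Write this down: the remnant adds 993.2809 + 379.1115n + 79.9568s daltons to serine. Here s counts sulfates, and n counts extra disaccharides, from zero through four. Allow another 291.0954 for sialic acid.

Will tendon cultures show a big effect? We have too little evidence to promise that. She should total the signal for each length, with and without nuclease. If the long forms shrink with treatment, they came from her preparation.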